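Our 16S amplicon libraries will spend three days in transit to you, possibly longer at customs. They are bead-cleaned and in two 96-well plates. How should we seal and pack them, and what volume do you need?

Please send 20 µl per library, ideally at 5 ng/µl or more, and keep a frozen reserve. Bead-cleaned libraries in 10 mM Tris tolerate a week at room temperature, so leakage is the main risk.

1. Heat-seal fully skirted PCR plates, or use tight strip caps. Freezer-rated adhesive foil also works if rolled firmly around every well.
2. Label, spin down and freeze the plates.
3. Bag each separately between stiff cardboard, then pack snugly in an insulated box with frozen gel packs. Dry ice is unnecessary.
4. Declare them as "purified, non-infectious DNA for research use", with a nominal value.
5. Ship on a Monday, and email us the tracking number, plate maps, indexes, concentrations and amplicon size.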